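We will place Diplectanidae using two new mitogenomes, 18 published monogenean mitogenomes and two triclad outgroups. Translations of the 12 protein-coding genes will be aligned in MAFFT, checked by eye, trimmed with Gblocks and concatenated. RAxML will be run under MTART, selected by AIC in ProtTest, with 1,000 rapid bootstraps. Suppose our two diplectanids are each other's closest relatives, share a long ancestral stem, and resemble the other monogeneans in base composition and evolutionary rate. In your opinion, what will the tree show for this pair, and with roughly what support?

Think of what these genes have been through. Along the long ancestral stem, they accumulated substitutions in a single lineage, and both of your species inherited them. Collection, storage and extraction may break the DNA, but they do not rewrite it in matching ways in two species, so that history is still present when you read it. Across roughly 3,000 aligned amino acids, it should amount to many shared changes, even after Gblocks removes the ambiguous regions.

One concern is that the grouping could reflect your use of amino acids, MTART or maximum likelihood. MTART was derived from arthropods, and winning on AIC only makes it the best of the candidates. However, those choices mainly alter short internal branches, where a small bias can outweigh little signal. To split this pair, the bias would have to overcome a long stem's worth of changes across 12 genes, which is very unlikely. Nucleotides or Bayesian inference should recover the same pair.

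Attraction to the distant triclads, or to another lineage with similar composition, is also possible in principle. It would require markedly unusual rates or composition, and you have supposed that your species have neither. It matters more for the root and the deeper branches.

I expect the two diplectanids to appear as sister taxa on a distinct stem, with bootstrap support at or near 100%, and very probably above 95%. That confidence applies to the pair itself. Its position among the other monogenean families may be less well supported and more sensitive to the model.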